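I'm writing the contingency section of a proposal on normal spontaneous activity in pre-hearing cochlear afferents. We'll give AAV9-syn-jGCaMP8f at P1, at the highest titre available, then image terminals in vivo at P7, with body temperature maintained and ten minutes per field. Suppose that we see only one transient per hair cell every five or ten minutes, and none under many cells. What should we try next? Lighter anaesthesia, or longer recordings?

Best answer: Both ideas assume that the events would really be rare. But you'd be looking for them in specks of tissue, using a protein that the cells have only lately begun to make. Whenever light is that limited, a detector catches the biggest events and loses the rest, so the count says as much about sensitivity as about biology.

Your terminals could be normally active and give exactly that result. Longer recordings would miss the same proportion, and you might spend litters adjusting anaesthesia to cure a silence that isn't there.

In fact, your supposed rate is about what to expect from this injection, roughly an order of magnitude below transgenic GCaMP6. Insufficient expression is the likely reason, though unproven. You have no higher titre to try, and positive immunostaining wouldn't show that the living terminals were bright enough.

I would make Snap25-GCaMP6s the next step, or better, the primary plan. For normal rates, a well-expressed older indicator serves you better than a sparse new one. Keep your ten-minute fields, pool the terminals under each hair cell, and merge peaks less than a second apart. Look for about four visible terminals per cell in one plane, and one to two pooled transients a minute. For any viral data, plot rate against baseline fluorescence and noise, and present the rates as minimum estimates.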